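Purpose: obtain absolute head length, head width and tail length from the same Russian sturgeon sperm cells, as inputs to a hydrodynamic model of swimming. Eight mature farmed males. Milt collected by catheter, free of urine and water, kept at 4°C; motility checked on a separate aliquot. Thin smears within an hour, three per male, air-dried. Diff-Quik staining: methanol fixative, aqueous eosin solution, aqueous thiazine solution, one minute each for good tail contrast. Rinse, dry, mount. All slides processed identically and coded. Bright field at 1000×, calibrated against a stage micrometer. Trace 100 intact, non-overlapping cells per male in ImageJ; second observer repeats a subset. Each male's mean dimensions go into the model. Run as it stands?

The model needs the dimensions of a hydrated, swimming cell, so each source of error must be compared with that target.

Sampling is ample. With a cell-to-cell variation of 10%, 100 cells fix each male's mean to about 1%. Clean, cold milt smeared within an hour limits premature activation and deterioration, while the micrometer establishes the scale.

Optical resolution is about 0.25 µm. This is negligible for a tail of roughly 40 µm and small for a head several micrometres long. It matters more for a width of 1–2 µm, although edges can be located more finely than the resolution limit.

The remaining question is whether the traced cell has kept its size. Air-drying removes water and flattens the head against the glass, methanol extracts lipid and contracts the contents, and the aqueous dyes may partly reswell them before a second drying. These effects cannot be assumed to cancel. The tail's microtubule core should largely preserve its length, but the head has no equivalent guarantee. A change of just 0.2–0.3 µm would alter its width by about 15%, far exceeding the sampling error, and would distort its size relative to the tail, which governs the balance of drag and thrust.

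Identical processing, coding and a second observer cannot reveal this bias, because every slide shares it. Its actual size is unknown, so the smears could support comparisons among males but cannot be assumed to give living dimensions.

The protocol should therefore not run as it stands. All three dimensions should be traced from the same unfixed cells in wet mounts, using calibrated phase contrast or differential interference contrast at 1000×. The milt should be diluted in each male's own seminal plasma, which keeps the sperm immotile at their native osmolality, and only cells lying in focus along their whole length should be measured.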